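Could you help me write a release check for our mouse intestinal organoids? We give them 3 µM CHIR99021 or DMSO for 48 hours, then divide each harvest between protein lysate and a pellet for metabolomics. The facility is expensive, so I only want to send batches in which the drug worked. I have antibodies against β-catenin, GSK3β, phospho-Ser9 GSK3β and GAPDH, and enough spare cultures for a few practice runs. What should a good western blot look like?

A good blot shows more β-catenin in the treated lane, with comparable loading. The GSK3β bands do not have to match. Besides blocking the kinase, CHIR99021 can lower the amount of it, as happens in SH-SY5Y cells after 24 hours at 10 µM. Demanding equal GSK3β could therefore make you discard organoids that responded properly.

1. Run each treated lysate beside its own DMSO control. Assess loading with GAPDH or a total-protein stain, and never with GSK3β.
2. Calculate separate fold changes for β-catenin, total GSK3β and phospho-Ser9. Each equals (band/loading control) for the treated sample divided by (band/loading control) for DMSO.
3. Use your spare cultures for several independent pilot batches at 3 µM for 48 hours, ideally confirming the response by AXIN2 induction. From these, set a loading tolerance and a β-catenin cutoff beyond the scatter among DMSO replicates. There is no universal cutoff to borrow.
4. Write the rule as follows: "Release the batch if loading is comparable and β-catenin exceeds the cutoff. Reduced total GSK3β is acceptable."
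5. Record phospho-Ser9, but leave it out of the decision, because the drug acts without that modification. If you report phospho/total, show both components too. An unchanged phospho signal divided by half as much total protein gives twice the ratio.
6. Confirm that the rule accepts your verified pilots and rejects comparisons of DMSO with DMSO.

When you read the blots, fainter GSK3β alongside stronger β-catenin and steady GAPDH is consistent with successful treatment. If everything fades together, investigate loading, transfer or degradation.

I cannot promise that GSK3β will drop in your organoids. The effect is not universal, and neither its usual size nor its mechanism is established. If it drops reproducibly in your pilots, count that as supporting evidence.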